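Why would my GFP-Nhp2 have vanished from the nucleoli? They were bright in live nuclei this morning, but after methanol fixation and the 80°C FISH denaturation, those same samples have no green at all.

You have almost certainly denatured the GFP. Methanol can quench it, and 80°C, especially in formamide, destroys what fluorescence remains.

The protein is probably still there, so stain these samples with a polyclonal anti-GFP that recognizes denatured protein, followed by a fluorescent secondary. If that fails, methanol may have let the fusion wash out, which you can check by staining a sample straight after fixation.

Next time, fix in 4% formaldehyde for 10 to 15 minutes, immunostain for GFP, and postfix for 10 minutes before FISH. Alternatively, photograph the GFP first and relocate the same nuclei afterward. If your target is RNA, try skipping sample denaturation and hybridizing oligonucleotide probes at 37°C, which often preserves GFP.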